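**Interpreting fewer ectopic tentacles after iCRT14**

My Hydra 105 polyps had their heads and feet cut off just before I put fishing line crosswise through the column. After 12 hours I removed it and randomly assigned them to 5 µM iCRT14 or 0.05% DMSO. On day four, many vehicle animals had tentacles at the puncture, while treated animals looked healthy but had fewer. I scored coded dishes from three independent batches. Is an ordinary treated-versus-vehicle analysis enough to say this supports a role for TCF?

**Best answer**

The usual approach is to compare tentacle counts with vehicle, and it fails when the animals could not have made ectopic heads anyway. That happens with transversely wounded AEP, despite its Wnt induction. Counts also stay near zero after lengthwise threading if the regenerating oral half is left attached to suppress the aboral wound.

Your experiment has neither problem. Strain 105 responds to transverse impalement after head and foot removal, and your vehicle animals show that it did. You need no change of strain or second amputation, so analyze it as planned.

Plot ectopic tentacles per animal for each treatment and batch, including animals with none. Fit a standard count model, such as a negative binomial regression with treatment and batch as predictors. Report the ratio of treated to vehicle counts with its confidence interval, along with the number of animals scored and any losses.

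If the interval lies below one, you can say that iCRT14 reduced injury-induced ectopic tentacle formation in 105, supporting a role for TCF-dependent transcription.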